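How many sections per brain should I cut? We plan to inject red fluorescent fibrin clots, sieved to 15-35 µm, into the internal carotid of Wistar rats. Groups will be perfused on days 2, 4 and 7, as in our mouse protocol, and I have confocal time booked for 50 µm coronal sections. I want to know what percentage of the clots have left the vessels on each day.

Borrowing the mouse schedule is the usual approach, but it may leave you nothing to count. Clots can last for days in mice, whereas in rats clots this small can become undetectable in both vessels and parenchyma within 24 hours. Plan for roughly zero on all three days, however many sections you cut.

The evidence is thin and preparation may matter, so pilot your own batch. Perfuse immediately after injection and at 1, 3, 6 and 24 hours, treating these times as starting guesses. The first group shows that clots arrive and their label survives processing.

Mix in a low, known number of green polystyrene beads, and exclude rats with few or none as failed injections. Count both colors in the same sections. The fraction remaining is the clot-to-bead ratio at each time divided by the ratio immediately after injection, though fragments can inflate it. Choose your final times and section numbers from those counts.

If you need to follow exit from vessels over a week, use beads, and report the percentages as applying to beads only.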